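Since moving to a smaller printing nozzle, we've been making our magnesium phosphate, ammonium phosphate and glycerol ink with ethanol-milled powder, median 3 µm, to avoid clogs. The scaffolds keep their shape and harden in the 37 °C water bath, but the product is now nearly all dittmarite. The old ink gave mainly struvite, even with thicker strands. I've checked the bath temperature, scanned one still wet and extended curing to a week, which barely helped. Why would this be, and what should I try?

Most likely it's the finer powder. Its narrower pores and quickly hardened skin probably restrict water entry, even in thin strands. Scarce water favours dittmarite, the monohydrate, over struvite, the hexahydrate, and later conversion can be slow.

Mill briefly and dry, aiming for 10 to 15 µm if the nozzle allows, and prevent clogs by sieving both powder and salt below about a fifth of the nozzle bore. If flow is poor, blend in up to a quarter of your 3 µm powder, which costs some struvite. Also try curing overnight in plenty of stirred water at 10 to 20 °C before warming.

Scan the uncured ink first, though. Dittmarite there means it is reacting in the syringe, so dry the powder thoroughly, use anhydrous glycerol and print fresh.

If you need 3 µm, try annealing the magnesium phosphate at around 600 °C for an hour and resieving, to reduce reactive milling damage, though the pores will stay narrow.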